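Reading quickly, I would have credited the wrong half of a protein. In rodent malaria parasites, candidate gene-activating domains are fused to the DNA-binding protein TetR, and a drug switches the reporter off. But the drug removes the entire fusion from DNA, and TetR alone can somehow drive expression.

My other reading concerned cultured dendritic cells. An antibody against an identity marker stains cells that barely express it, probably by sticking to an antibody-binding receptor. Leaving the antibody out cannot expose this. In each case, the control takes away too much.

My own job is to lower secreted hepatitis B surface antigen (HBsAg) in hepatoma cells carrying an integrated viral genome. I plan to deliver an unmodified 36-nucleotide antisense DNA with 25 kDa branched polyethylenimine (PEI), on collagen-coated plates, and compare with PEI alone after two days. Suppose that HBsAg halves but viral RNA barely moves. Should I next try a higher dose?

My control also takes away too much, and whenever material is missing along with its specific feature, their effects get lumped together. The complex is my TetR or sticky antibody, and the sequence is my candidate domain. Short DNA in branched PEI happens to be able to cut HBsAg by 50–60% whatever its sequence, with normal viability and e antigen, possibly by hindering particle assembly or release. I could be optimising an oligo that silences nothing.

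So next I'll titrate a non-targeting, unmodified, single-stranded 36-mer beside mine at identical PEI ratios. Naked oligo or PEI with plasmid would be as uninformative as PEI alone. I'll also try another carrier, checking uptake with fluorescent oligo, and keep my sequence only if it lowers RNA and HBsAg below the matched control with both.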